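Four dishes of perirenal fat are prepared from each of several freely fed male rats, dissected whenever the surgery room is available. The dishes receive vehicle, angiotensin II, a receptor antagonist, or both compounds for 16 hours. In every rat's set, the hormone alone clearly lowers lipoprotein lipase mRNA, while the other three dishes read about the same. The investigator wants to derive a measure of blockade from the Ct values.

A flat response can mislead when fat is already insensitive at removal, as happens at lights-on, in mid-darkness or after fasting. Here, however, hormone alone suppresses the transcript in tissue from every donor. Each preparation was therefore responsive, and the usual within-animal calculation applies.

PCR roughly doubles its product each cycle, so starting abundance is proportional to 2^(−Ct). Subtracting reference-gene Ct from lipase Ct cancels differences in RNA input. Call that difference D.

For one rat, let the vehicle dish have D = B. The hormone adds H, the antagonist adds A, and their interaction adds I. The other dishes then read B + H, B + A and B + H + A + I. Subtraction gives:

H = D(hormone) − D(vehicle)

I = [D(both) − D(antagonist)] − H

No blockade predicts I = 0, whereas complete blockade predicts I = −H. Calculate I for each donor and report its mean and confidence interval alongside H. The lost suppression can reasonably be attributed to the antagonist.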